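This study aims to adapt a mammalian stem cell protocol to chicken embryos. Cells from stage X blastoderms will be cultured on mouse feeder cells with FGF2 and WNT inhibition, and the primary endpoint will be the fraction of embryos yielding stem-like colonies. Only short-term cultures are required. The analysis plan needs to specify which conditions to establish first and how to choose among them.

Feeder type will be settled first, with STO as the default. In Rugao yellow chickens, STO supports colonies from most or all embryos, while primary mouse embryonic fibroblasts (MEFs) manage around 10%, for reasons that remain unknown. An inhibitor screen on MEFs would miss this, as even two inhibitors combined leave the yield poor.

Feeders will receive two hours of 10 µg/mL mitomycin C, be frozen, and be thawed onto 0.1% gelatin one day before seeding. The medium will be avian knockout serum replacement medium with IWR-1 (2 µM), XAV-939 (2.5 µM) and FGF2 (4 ng/mL).

Before using MEFs, another breed or another medium, we will seed pooled spare cells on both feeders, at one embryo equivalent per well and matched live feeder density, and score on day two or three. MEFs qualify only by matching successful STO wells. Failure of both will prompt review of feeders, medium, embryos and handling.

We will then culture embryos individually, report positive embryos over embryos plated, and finish assays before the decline expected around passage six.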